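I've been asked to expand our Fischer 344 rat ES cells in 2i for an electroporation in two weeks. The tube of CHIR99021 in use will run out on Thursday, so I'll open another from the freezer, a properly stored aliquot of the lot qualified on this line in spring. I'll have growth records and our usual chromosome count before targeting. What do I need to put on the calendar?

A fresh tube of CHIR99021 makes me think about where it came from. Changing source can leave half or more of a rat ES culture aneuploid in a few passages, even when the purity labels agree and the colonies look fine. If this were another company's product, I would hold the working cells in the old one and karyotype a vial split between the two. I'd consider doing that for a new lot as well.

Thursday's tube, though, comes from the very lot already qualified on these cells, and it has been stored properly. The cells will be getting the same material, so a parallel comparison would spend a week and a vial on a question we have answered.

The usual karyotype is enough. I shouldn't be surprised by aneuploidy in roughly a sixth to a third of the spreads, which is ordinary with good inhibitor, and I'll judge the count against our normal targeting threshold.

I'll open the aliquot on Thursday, note the supplier and lot, book the routine count and keep the electroporation date.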